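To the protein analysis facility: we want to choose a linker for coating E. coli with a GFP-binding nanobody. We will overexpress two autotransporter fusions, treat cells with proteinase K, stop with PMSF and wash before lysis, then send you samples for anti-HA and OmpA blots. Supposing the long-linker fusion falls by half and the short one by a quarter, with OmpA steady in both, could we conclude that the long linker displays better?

Digestion continuing in the lysate is the usual concern, but your inhibitor and washes address that.

What concerns us is that one durable protein must vouch for everything the enzyme was supposed to spare. Enzymes often do more than they were added for, and the most vulnerable components suffer first. Cytometrists meet this when warm, lengthy detachment of macrophages lowers the surface marker CD11b, probably by cutting it, so the cells seem to have carried less.

For you, the unintended casualty would be fusion still inside the cell. Difficult fusions can destabilise the envelope to different degrees, so your apparent winner could simply be the one that lets in more protease.

Those results would therefore leave display undetermined. OmpA can hold at roughly 90% while SurA, a soluble periplasmic protein, drops by almost half, perhaps because an anchored protein is harder to reach. Please let us probe SurA in the mock and digested samples of each construct. We will divide treated by mock signal, and credit exposure only where the fusion's remaining fraction is clearly below SurA's across replicates. Before choosing a linker, confirm by immunofluorescence on unpermeabilised cells, alongside known displayed and periplasmic controls.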